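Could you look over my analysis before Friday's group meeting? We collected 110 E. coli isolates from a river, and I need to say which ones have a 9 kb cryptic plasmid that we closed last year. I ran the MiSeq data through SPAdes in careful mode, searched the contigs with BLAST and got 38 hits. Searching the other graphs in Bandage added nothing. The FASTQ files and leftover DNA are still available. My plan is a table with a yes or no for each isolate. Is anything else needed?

Yes, please go back to the FASTQ files before writing "no" beside those 72 isolates. An entire plasmid can be well represented in the reads and still be dropped by SPAdes. Bandage cannot reassure you, because the graph it displays has been through the same cleanup as the contigs. Think of losses on the order of one plasmid in twenty, though that is a loose guide and only checking will reveal the rate for yours.

Here is what I would do for all 72, however deeply they were sequenced.

1. Combine each isolate's assembly with the 9 kb reference and align its trimmed reads to that file. Reads from shared sequence will then be recognized as ambiguous.
2. Divide the number of covered plasmid bases by the plasmid's length to get breadth. Divide its median depth by the chromosome's median depth to get relative depth.
3. Put confirmed carriers and negative controls through the same analysis to choose your cutoffs, since there are no validated ones to borrow.
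4. Score an isolate positive when almost the whole plasmid is covered at a depth resembling the carriers'. Matches limited to mobile elements do not qualify. A faint signal could come from contamination or a small minority of cells.
5. Run plasmidSPAdes and BLAST its output, starting with the mapping positives. It can restore what the standard run lost, but it overlooks plasmids at chromosomal depth, so a miss cannot overturn convincing mapping.
6. Settle anything unclear by PCR on the very extract you sequenced.

If you cannot finish by Friday, present 38 of 110 as a minimum and label the rest "not detected in the assembly". Switch to "not detected in the reads" once adequate data show no plasmid-specific coverage. The original isolate could still have had a plasmid that was lost in culture, extraction or library preparation.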